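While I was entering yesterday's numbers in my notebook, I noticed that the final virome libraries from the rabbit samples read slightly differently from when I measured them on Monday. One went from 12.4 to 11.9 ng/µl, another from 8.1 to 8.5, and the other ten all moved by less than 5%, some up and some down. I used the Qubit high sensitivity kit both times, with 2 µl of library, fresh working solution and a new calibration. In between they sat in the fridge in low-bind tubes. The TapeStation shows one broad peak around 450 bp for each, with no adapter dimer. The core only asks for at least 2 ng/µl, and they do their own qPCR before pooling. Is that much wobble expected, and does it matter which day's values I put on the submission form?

Yes, that much wobble is expected, and either day's values are fine. Differences of around 5% are ordinary when you pipette 2 µl and recalibrate the Qubit, and movement in both directions points to measurement scatter. Your TapeStation traces sound like good libraries, too.

I'd submit yesterday's values for all twelve, simply because they are the most recent, and keep both sets in your notebook. The concentrations you quote are at least four times the core's minimum, and they will pool from their own qPCR anyway. There's no need to measure again before sending them.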